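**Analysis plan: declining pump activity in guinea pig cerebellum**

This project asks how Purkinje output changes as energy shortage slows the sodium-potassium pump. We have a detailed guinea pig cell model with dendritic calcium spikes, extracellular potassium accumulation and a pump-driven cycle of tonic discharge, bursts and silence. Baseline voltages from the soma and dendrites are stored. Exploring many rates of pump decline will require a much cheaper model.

The priority is to retain the distance between the somatic and dendritic spike generators. Standard collapse shortens the tree, and neither area correction nor added load replaces that length. The cell could then lack tonic discharge at baseline, which we might misread as an effect of pump failure.

1. **Merge the branches.** We will leave the soma intact and form three dendritic cylinders in series. For branches with radii rᵢ and lengths lᵢ, each cylinder has radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ.
2. **Restore the distance.** A coupler with the dendrites' active and passive properties will link the soma to this chain, starting at 400 µm long and 3 µm across. It and its neighbor receive smooth-dendrite capacitance, and the distal pair receive spiny-dendrite capacitance.
3. **Correct the area.** C is the original dendritic area over the reduced dendritic area, coupler included. We will multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.
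4. **Fit every mode.** Suitable length depends on axial resistivity, so we will tune the coupler at our own value, recalculating C throughout. Immediate bursting calls for more length. Absent bursting calls for trials in both directions, since either extreme can remove it.
5. **Match tonic duration.** We will divide the potassium accumulation rate coefficient by C and then refine it, probably downward. Multiplying it by C would speed accumulation and cut tonic discharge short.
6. **Validate the result.** Dendritic calcium spikes should be absent during tonic discharge and appear once per burst. Progressive pump block should drive both models into continuous bursting and then depolarization block.

This recipe has only qualitative support from a single hand-tuned model. We will therefore rerun key conditions in the detailed cell, and check synaptic responses before any network use because the coupler has no anatomical counterpart.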